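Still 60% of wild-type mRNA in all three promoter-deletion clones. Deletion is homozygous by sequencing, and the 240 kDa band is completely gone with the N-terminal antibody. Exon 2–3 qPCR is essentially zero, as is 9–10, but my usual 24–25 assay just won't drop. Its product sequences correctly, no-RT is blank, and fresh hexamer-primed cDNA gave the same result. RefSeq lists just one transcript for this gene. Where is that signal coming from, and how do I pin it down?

My bet is an unannotated internal promoter, making a shorter transcript that starts somewhere between exons 10 and 24. Your deletion removed the full-length message but would spare this one, and an N-terminal antibody would miss its product. RefSeq often omits such isoforms.

1. Check FANTOM CAGE peaks, H3K4me3 and GENCODE or long-read transcripts in a similar cell type. This may locate the start in minutes. Include any antisense lncRNA promoter in that interval, since it may fire both ways, making a sense RNA whose new first exon splices onto your 3′ exons. In stranded RNA-seq, look for sense coverage starting beside it.
2. Walk junction-spanning qPCR assays across exons 10 to 24 in wild type and clones. The start should lie near where the signal returns.
3. Run cap-dependent 5′ RACE on clone RNA, with nested reverse primers 100 to 300 bases into the retained region, and sequence the products. Confirm any new first exon by RT-PCR. If RACE fails, use long-read cDNA sequencing or a northern with a 3′ probe.
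4. Assay the new junction in parental cells to learn whether the transcript is normally present or induced by the deletion.
5. Look for an in-frame ATG, as the RNA may be non-coding, and blot with a C-terminal antibody, keeping the whole membrane so you catch smaller products.

For now, describe the clones as lacking the full-length isoform, since a shorter protein could retain function. If you need a true null, delete the second promoter too (unless it also drives an antisense RNA), or remove a shared downstream exon whose loss shifts the frame.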